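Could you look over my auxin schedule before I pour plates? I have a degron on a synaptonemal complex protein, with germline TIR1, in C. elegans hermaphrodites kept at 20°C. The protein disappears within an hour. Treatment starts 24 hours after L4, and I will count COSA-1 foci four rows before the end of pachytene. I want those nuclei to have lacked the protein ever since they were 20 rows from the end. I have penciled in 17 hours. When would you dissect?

I would dissect at about 25 hours. Your schedule allows an hour per row, which suits early prophase, but nuclei have slowed considerably by the stretch you care about.

1. Budget each leg separately. Rows 20 to 12 pass at about 0.79 rows per hour and take 10 hours. Rows 12 to 4 pass at about 0.57 and take 14. Add your hour for depletion. With 17 hours, the scored nuclei would have kept the protein until roughly row 14, through most of mid-pachytene.

2. Calibrate on auxin, because those speeds come from limited data on untreated worms and your depletion could alter progression. Cross in Dendra2-H2B and convert three rows at 405 nm, at row 20 in some animals and row 12 in others. After about 10 hours, divide the distance each band's center moved by the time. Use five or more gonads per region, with biological replicates. Failing that, dissect at 22, 25 and 28 hours.

3. Count pachytene rows in age-matched animals at onset and dissection. The region lengthens meanwhile, so report fractional positions against both lengths.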